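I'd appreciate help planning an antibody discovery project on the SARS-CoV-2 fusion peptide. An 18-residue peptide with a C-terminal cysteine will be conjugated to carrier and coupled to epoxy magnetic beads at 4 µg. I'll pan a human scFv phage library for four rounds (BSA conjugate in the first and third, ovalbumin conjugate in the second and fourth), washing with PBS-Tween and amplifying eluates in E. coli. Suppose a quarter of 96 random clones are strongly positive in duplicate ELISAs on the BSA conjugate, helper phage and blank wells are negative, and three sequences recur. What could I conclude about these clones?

The obvious reading is that you have three candidate scFvs against the fusion peptide. About 24 strong positives in 96, with recurring sequences, is what successful enrichment looks like, and the negative helper phage and blank wells argue against general phage sticking or reagent background.

What could undo this is binding to BSA itself. At about 66 kDa, it offers far more surface than a peptide of roughly 2 kDa, and a BSA binder would look just as good in your ELISA. For that to explain the result, though, such clones would have to survive rounds two and four, when the carrier is ovalbumin, an unrelated protein. They would then be carried through only as background, typically at a recovery orders of magnitude below that of specific binders. Any gain in rounds one and three would be set back in the following round, while peptide binders would gain in all four. You also pick clones straight after selection on the ovalbumin conjugate and screen them on the BSA conjugate, so the positives have succeeded on both carriers. BSA binders are very unlikely to make up a quarter of that output.

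The straightforward reading therefore holds. You have enriched three clones that very probably recognise the conjugated fusion peptide, and they are worth expressing as soluble scFvs to confirm binding to free peptide, measure affinity and test recognition of spike.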